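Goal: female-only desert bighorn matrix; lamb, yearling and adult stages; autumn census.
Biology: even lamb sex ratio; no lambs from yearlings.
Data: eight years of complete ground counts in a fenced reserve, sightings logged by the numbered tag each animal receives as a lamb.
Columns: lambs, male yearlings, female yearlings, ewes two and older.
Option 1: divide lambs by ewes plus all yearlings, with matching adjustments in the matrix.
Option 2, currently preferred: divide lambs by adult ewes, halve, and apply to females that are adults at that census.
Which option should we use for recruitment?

Ground counts of bighorn can confuse yearlings with adult ewes, and young rams in particular can look much like females at a distance. That would be the reason to pool them in the denominator and correct for it afterward. Here, however, each sighting is logged by a tag applied to a lamb, so the tag supplies age as well as identity. Classification does not rest on horns or body size, and the columns already separate yearlings by sex.

The other field steps give little reason to pool. Tags can be lost, but in a fenced, completely counted herd an untagged older animal would be conspicuous against the records. Complete counts also remove the concern that ewes with lambs are easier or harder to find. Handling lambs could affect their survival, and fencing can alter predation and density, but those would be features of this herd under either denominator. Halving is justified by the even sex ratio.

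Counting in autumn does fold early lamb mortality into the ratio, so it measures lambs alive at census per ewe alive at that same census. Option 2 applies it to just those females, which is consistent. In a projection, next autumn's adults are the surviving adults plus the surviving female yearlings, and next autumn's female lambs are that total multiplied by the halved ratio. The top row therefore holds the halved ratio times adult survival in the adult column, and the halved ratio times yearling survival in the yearling column. The latter entry represents animals that have turned two, so it does not imply that yearlings bear lambs. If two-year-olds lamb less often than older ewes, that is already averaged into the observed ratio.

Option 1 would add males and nonbreeding females to the denominator only to require their removal through further adjustments, solving an identification problem these records do not have. Use Option 2.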